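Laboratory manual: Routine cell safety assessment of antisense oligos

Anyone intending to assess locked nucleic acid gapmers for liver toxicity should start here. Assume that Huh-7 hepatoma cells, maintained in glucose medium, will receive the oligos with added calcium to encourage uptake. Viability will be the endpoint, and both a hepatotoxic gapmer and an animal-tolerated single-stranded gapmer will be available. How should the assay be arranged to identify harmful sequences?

1. Make glucose-free medium with 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂, plus a matched glucose medium. In calcium-dosed Huh-7 cells, glucose markedly understates killing by one gapmer whose liver-targeted form is hepatotoxic in mice.
2. Run no oligo and each control at 2 µM in both media, to see which distinguishes harmful from tolerated oligos.
3. Measure viability at 72 hours, because cell loss takes about three days.
4. Subtract cell-free blanks and divide by same-medium untreated values, so that growth differences are not scored as toxicity.

A new user asks, "How much can I trust galactose, and what if it lets me down?"

It clearly strengthens the signal for that one sequence, but it isn't established that safe single-stranded gapmers stay harmless in it. If untreated or tolerated cells decline, adjust medium, calcium or dose. If neither medium reveals toxicity, check uptake and expose for longer. Then adopt the medium that separates your controls better, retaining glucose when they perform equally.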